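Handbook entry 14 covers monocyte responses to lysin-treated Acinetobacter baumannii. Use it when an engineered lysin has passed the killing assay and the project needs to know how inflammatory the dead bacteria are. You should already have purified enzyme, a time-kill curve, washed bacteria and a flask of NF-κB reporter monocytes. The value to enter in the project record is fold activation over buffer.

1. Kill the bacteria in endotoxin-free buffer at a dose and time piloted to leave no colonies. Complete killing makes filter sterilization unnecessary.
2. Keep the main sample unfiltered. A 0.22 µm membrane can remove the entire response, possibly by catching lysin-bound aggregates. Save whole lysate before any spin, which may also remove them.
3. Filter a matched aliquot for comparison only. Evidence for the loss is limited, so check each enzyme.
4. Neutralize residual lysin and plate 100 µL per fraction overnight at 37°C, because survivors can kill monocytes. Require no colonies, meaning below about 10 CFU/mL. Otherwise, strengthen the treatment.
5. Resuspend to recover settled material, and add 20 µL to 50,000 monocytes in 180 µL with effective antibiotics. Incubate triplicate dilutions for 20 hours.
6. Include buffer, lysin alone, untreated culture filtrate and a known agonist to establish background and responsiveness. Check viability, because toxicity lowers readings.
7. Divide signals by the buffer signal. If filtering or spinning lowers activation, record the less processed sample's value, since it better represents the dead bacteria.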